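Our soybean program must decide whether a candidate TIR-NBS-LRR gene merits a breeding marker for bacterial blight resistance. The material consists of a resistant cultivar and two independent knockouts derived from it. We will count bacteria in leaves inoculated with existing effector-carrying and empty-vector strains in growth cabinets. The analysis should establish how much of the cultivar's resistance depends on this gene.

The gene's contribution will be estimated separately at the usual cabinet temperature and 2°C above it. Plants will stay at their assigned temperature from sowing through sampling, with canopy loggers and identical lighting and humidity.

One setting could wrongly eliminate the candidate, because compensating defenses may be more heat-sensitive than the receptor. Arabidopsis RPS4 illustrates the risk. In Col-0 it can appear unnecessary at 22°C, partly because that accession's SNC1 fills in, while proving essential at 24°C, where it should be assayed. Support for this varies among laboratories, and those temperatures may not transfer to soybean, so a pilot will check our range.

We will calculate P = mean log10 CFU with empty vector − mean log10 CFU with effector. The endpoint is P(cultivar) − P(knockout), never pooled over temperatures.

Settings at which the cultivar loses protection will be considered uninformative. Substantial, matching protection will trigger another small temperature increase, and differences will require independent confirmation. A persistent null will be reported as no detectable requirement in this cultivar at the temperatures tested, since some backups withstand warming.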